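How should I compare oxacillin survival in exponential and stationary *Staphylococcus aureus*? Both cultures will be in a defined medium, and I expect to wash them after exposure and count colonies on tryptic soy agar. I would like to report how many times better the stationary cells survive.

**Best answer:** A quick colony ratio could mistake unequal recovery for tolerance. In one *E. coli* strain, LB plating underestimates ampicillin survival in M9-glucose some 50-fold, but not with 80 g/L α-methylglucoside, whose protection it therefore exaggerates. That justifies checking *S. aureus*.

Alongside plates, run triplicate tenfold dilutions in oxacillin-free treatment medium. After several hours plus about 28 doublings, calculate the most probable number from turbid wells. Once untreated counts match, keep agar if both treated counts agree within about fivefold. If liquid repeatedly gives tenfold or more in either phase, count both in liquid.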